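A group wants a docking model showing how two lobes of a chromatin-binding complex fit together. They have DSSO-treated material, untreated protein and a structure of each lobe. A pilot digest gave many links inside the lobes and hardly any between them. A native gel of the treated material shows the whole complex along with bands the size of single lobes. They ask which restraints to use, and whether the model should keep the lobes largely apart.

First establish that the treated complex is whole in solution, by comparing it with untreated protein on one size-exclusion column in physiological buffer at similar concentrations. The reason follows from how the bands arise.

Let s be the fraction already dissociated in the tube, and e the fraction of the remainder that separates during electrophoresis. The dissociated fraction on the gel is roughly g = s + (1 − s)e. DSSO treatment can raise e, so g may be large even when s is zero. How often this occurs is unknown. The column removes electrophoresis from the question, provided the control survives it.

Similarly, a link requires two reactive residues within reach. A small or lysine-free interface offers few pairs or none, whatever the reagent dose. Neither observation therefore justifies modeling the lobes apart.

If elution matches, digest that peak for restraints. Otherwise, use only resolved intact fractions, remaking the sample if too little remains. Dock with alpha carbon limits of about 26 Å, impose no penalty for missing links, and report the orientation as uncertain if few links span the lobes.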